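If you studied the chloride channel CLC-0, you would naturally assume that a mutant used for keeping its slow gate open lets you watch the fast gate alone. But in the Y512A mutant, the slow gate still shuts frequently. Its brief closures get counted as fast ones, and the fast gate looks more reluctant to open than it is.

Now think of bacteria carrying a jumping gene, with the enzyme that moves it repressed. If that enzyme is hyperactive, the strain can vanish over a few passages, probably because a little is still made and wrecks the plasmid or essential genes. Both fields have labelled something "off" when it has only been turned down.

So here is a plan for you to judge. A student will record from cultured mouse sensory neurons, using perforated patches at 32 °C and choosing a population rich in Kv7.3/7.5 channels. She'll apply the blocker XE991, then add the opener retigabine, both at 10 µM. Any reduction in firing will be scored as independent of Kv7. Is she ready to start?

Her scoring makes a suppressed state stand for zero, so anything left over will be assigned to the wrong process. The blocker is her version of the mutation or the repressor. Unblocked channels are the leak, and retigabine, like the enzyme's extra potency, makes the leak count for more. She risks overstating how much of the drug's action bypasses Kv7.

How large is that leak? No analogy can tell you, because it depends on the subunit. This dose blocks Kv7.4 well enough that retigabine scarcely revives it. It can leave over 40% of Kv7.3/7.5 current, however, and retigabine can then take that above control. The literature is mixed, and her neurons may differ from transfected cells, so she needs a pilot. She should clamp at −20 mV and measure current before drugs, with blocker, and with both. Then she should deepen the block, and score an effect as Kv7-independent only if it persists when that current is demonstrably almost gone.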